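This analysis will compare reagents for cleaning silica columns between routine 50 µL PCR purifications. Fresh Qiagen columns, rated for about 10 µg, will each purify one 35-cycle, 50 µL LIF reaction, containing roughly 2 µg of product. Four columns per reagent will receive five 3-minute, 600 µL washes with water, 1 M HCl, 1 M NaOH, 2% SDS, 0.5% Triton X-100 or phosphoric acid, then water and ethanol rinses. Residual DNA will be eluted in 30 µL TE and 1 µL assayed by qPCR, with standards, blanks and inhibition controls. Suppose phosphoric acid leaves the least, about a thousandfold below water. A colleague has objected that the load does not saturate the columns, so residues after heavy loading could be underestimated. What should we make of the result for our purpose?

Your qPCR responds to LIF DNA that comes off the column and can still be amplified, so it is worth asking how phosphoric acid could give a low signal without cleaning well. Acid carried into the reaction could suppress amplification, but the rinses and buffered eluate make that unlikely, and your inhibition controls would reveal it. A thousandfold difference is about ten cycles, which would be hard to miss in a spiked sample.

The acid could also depurinate DNA and leave damaged fragments behind, or leave some DNA bound. That limits any claim that all DNA has been physically removed. For PCR carryover, though, what matters is template that elutes and amplifies, which is what you measure. Destroying it is as useful as washing it away. An ineffective reagent would leave a signal near or above the water control.

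On saturation, your colleague is right that a 10 µg load might leave more residue, and this experiment wouldn't tell you how much. But your intended use is routine 50 µL PCR purification, and you are loading exactly that, with a substantial yield of 2 µg. Every reagent faces the same realistic challenge. Ordinary variation in yield might move the residue a few-fold, which is small beside the separation from water. Saturating the columns would answer a question about a different use.

I would accept phosphoric acid as the best of the tested reagents for your purpose, leaving about a thousandfold less amplifiable carryover than water under these conditions. The objection only calls for stating the load alongside the result. Report the absolute residue too, multiplying the copies in 1 µL by 30, since a large reduction need not mean zero. Heavier loading needs its own test only if you later reuse columns from work such as plasmid preparations.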